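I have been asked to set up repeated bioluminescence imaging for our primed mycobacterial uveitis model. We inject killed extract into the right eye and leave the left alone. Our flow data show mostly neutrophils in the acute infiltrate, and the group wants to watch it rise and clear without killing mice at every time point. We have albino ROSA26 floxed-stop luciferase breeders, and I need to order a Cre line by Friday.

I will order LysM-Cre. My instinct was S100A8-Cre, since it is more specific for neutrophils, but it can show no reliable difference between the eyes of a living mouse even when one is full of them. Its skin glows before induction and may hide the eye, although that explanation is untested. I need contrast through intact tissue, and LysM is the better bet. It labels myeloid cells broadly, so flow will still have to supply the neutrophil share.

I will give luciferin from one aliquoted batch ten minutes before imaging, dilate with phenylephrine, shield the ears and snout, and average three exposures of three minutes. The whole head can brighten between sessions, so each visit gets its own D = (right eye flux − left eye flux) / flux from fur on top of the head.

The evidence for this driver choice is thin, so I will pilot it. D should exceed baseline and sham values and track flow counts, with optical coherence tomography confirming disease. If contrast is missing, I will image cleaned, excised globes to look for masking.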